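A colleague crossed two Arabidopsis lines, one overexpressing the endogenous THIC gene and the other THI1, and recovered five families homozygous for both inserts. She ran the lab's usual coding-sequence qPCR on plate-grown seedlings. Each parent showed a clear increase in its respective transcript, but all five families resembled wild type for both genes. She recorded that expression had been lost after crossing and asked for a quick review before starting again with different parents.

The increase vanished just when both transgenes came together, which is when thiamin production can take off. Her primers also count native transcripts, and these appear to decline in such plants, including THI1, which has no riboswitch. That explanation remains inferred, but ordinary totals can accompany over ten times the normal free thiamin. She should keep all five families, amplify a transcribed region unique to each construct with wild type as the negative control, and quantify thiamin and its two phosphates separately by LC–MS/MS. Meanwhile, her record should read, "Transgenes may be active and thiamin substantially elevated."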